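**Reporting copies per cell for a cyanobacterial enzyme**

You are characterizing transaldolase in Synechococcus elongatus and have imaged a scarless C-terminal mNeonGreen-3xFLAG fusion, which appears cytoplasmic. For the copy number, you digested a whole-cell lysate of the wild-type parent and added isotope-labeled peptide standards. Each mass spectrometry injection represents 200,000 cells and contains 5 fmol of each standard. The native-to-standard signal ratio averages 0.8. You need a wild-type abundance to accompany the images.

**Diagnosis.** Establish which cells supplied the count. When it comes from an S. elongatus strain carrying this fusion, expect the protein to be at roughly half its wild-type level, even if it is a core enzyme and the edit is scarless. Such a count is divided by the tagged-to-wild-type ratio, provisionally 0.5. That default has little evidence behind it and is best checked by comparing the two strains directly.

Your lysate came from the wild-type parent. The molecules you counted never carried a tag, so the ordinary calculation applies.

**Procedure.**

1. Confirm that the peptides are unique to transaldolase and that their signals lie within the instrument's linear range.
2. Check that lysis and digestion were essentially complete, since peptide standards cannot account for protein left in unbroken cells or left undigested. Different peptides should give similar answers.
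3. Multiply the signal ratio by the amount of standard. Here, 0.8 × 5 fmol gives 4 fmol of native protein.
4. Convert this to molecules. Multiplying 4 × 10⁻¹⁵ mol by 6.022 × 10²³ per mole gives about 2.4 × 10⁹.
5. Divide by the 200,000 cells represented in the injection to obtain about 12,000 copies per cell.
6. Repeat with independent cultures, and include uncertainty from the cell count and the standard concentration.

**If replicates disagree.** Look first at cell counting, sample recovery and harvest conditions. Keep light, growth phase and time of day consistent, and make sure that the standards have dissolved fully and have not been lost to tube walls.

**Resolution.** Report about 12,000 transaldolase polypeptides per wild-type cell under the stated growth conditions, with no further multiplier. Say in the legend that the images show the fusion strain and that abundance was measured in its parent.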